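Read "light-insensitive mutant" quickly, and you expect identical behavior in light and darkness. Yet bacterial gene regulators carrying the disabled light sensor AsLOV2 C450A switch off under hours of blue light, probably through a chemical route that the mutation spares. A component called inactive may still respond, given enough exposure.

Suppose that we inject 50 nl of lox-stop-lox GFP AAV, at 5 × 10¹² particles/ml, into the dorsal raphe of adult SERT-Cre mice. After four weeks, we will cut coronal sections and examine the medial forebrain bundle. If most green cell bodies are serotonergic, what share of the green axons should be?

Here too, something is trusted to stay off under a heavy dose, which can magnify a small remainder.

| Light sensor | Tracing |
|---|---|
| Disabling mutation | Stop cassette |
| Hours of light | Abundant virus in many Cre-negative neurons |
| Unexpected switching | Green non-serotonergic axons |

The analogy can't supply the size. With these vectors, expect about 90–99% of green axons to be serotonergic, depending on the animal. The rest inflate the projection, and could create a false target if they converge.

Cre-dependent vectors, including FLEX, leak even when the injection site looks largely specific, so identify the axons themselves. Stain every terminal field for GFP, the serotonin transporter (SERT) and serotonin. Map it only where SERT or serotonin follows the green fibers through successive confocal planes, and report GFP-only fibers as unconfirmed.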